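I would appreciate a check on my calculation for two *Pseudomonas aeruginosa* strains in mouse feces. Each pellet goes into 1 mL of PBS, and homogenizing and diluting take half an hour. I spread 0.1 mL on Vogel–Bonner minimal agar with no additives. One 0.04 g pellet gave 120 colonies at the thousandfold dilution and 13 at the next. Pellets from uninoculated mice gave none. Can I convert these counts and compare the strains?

Yes, you can. Counts of this species can run low when cells spend about half an hour in PBS and are then plated on LB agar containing triclosan. That loss requires both exposures. Your plates are Vogel–Bonner minimal agar with nothing added, which selects by metabolism and recovers PBS-handled cells well, so keep your present buffer and agar.

Your counts also fall about tenfold between dilutions, as they should, and the blank plates from uninoculated mice show that background organisms are suppressed.

Use the ordinary formula, in which CFU/g equals colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams). For your example, that is 120 × 1,000 × 1 ÷ (0.1 × 0.04), or 3 × 10⁷ CFU/g. No recovery correction is needed.

Repeat this for each pellet, using its own weight and a comfortably countable plate. Then compare log₁₀ CFU/g between strains, treating each mouse as one observation and allowing for shared cages. Report the difference with a confidence interval, and state the detection limit for any samples without colonies.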